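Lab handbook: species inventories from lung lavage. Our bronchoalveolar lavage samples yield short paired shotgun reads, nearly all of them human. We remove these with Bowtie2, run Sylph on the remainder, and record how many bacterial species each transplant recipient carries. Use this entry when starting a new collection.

1. Filter real samples against T2T-CHM13 with both default and unpaired `--very-sensitive-local` settings, keeping intact pairs. The stricter option can erase about two-thirds of detected species, even from previously cleaned reads.
2. Profile identically and compute 1 − (sensitive richness / default richness) per sample. That rough expectation comes from noses, so lavage needs its own measurement.
3. Judge by species counts, because viral simulations and abundance comparisons overlook vanishing rare bacteria.
4. Record both counts, since neither is proven correct, and compare recipients only under matching filters.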